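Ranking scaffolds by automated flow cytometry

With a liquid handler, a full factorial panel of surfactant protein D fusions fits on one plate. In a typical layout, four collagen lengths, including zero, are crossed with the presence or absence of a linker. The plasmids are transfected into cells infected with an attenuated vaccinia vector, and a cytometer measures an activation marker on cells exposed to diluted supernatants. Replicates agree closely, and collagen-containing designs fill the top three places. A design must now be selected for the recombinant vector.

Carry forward both the leader and the best collagen-free design, which may need the linker. However precise the cytometer, it has measured protein made from plasmids. Collagen-containing fusions can be expressed much less well from the viral genome, so all three leaders could fall behind together.

Build the two viruses in parallel, infect production cells at equal multiplicity, and harvest simultaneously. Select the virus whose supernatant reproducibly gives a fixed, unsaturated marker signal at the greater dilution. How widely such reversals occur is unknown, and this comparison checks your own fusion.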